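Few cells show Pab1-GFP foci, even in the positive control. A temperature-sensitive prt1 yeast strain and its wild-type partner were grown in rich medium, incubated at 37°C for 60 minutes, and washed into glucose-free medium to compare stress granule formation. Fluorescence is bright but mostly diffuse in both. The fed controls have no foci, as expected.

The likely cause is the preincubation, since prolonged heat can dampen granule formation without producing any foci in fed controls. Repeat with 10 minutes in medium brought to 37°C beforehand, followed by 10 minutes without glucose. Include wild type kept at 25°C to verify the diagnosis, as the size of this effect is poorly characterized. If the heated control still lags, trim the heat further. Do not lengthen starvation, which risks missing the granules' peak. Where a brief shift fails to disable the protein, try a semi-permissive hour at 33°C.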